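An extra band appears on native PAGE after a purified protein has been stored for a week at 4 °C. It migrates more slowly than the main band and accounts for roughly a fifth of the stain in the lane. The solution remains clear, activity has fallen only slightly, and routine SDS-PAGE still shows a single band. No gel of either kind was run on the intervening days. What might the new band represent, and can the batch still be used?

The band is most likely a dimer or small oligomer, and the batch is probably still fine for routine work. The candidates, in order, are:

1. A disulfide-linked dimer, or an assembly of such dimers, if the protein has free cysteines. Check your construct's own sequence, which can differ from the database entry. DTT oxidises over days in storage, and reducing SDS-PAGE would hide the link. Fresh 5 mM DTT or 1 to 2 mM TCEP should reverse it, though either may also break native disulfides.
2. A noncovalent oligomer, which SDS would dissociate. Remove it by size exclusion chromatography (SEC) and store the protein more dilute, with at least 150 mM salt.
3. An altered monomer, through partial unfolding or cofactor loss. Adding back any cofactor may restore it.

To distinguish them, run SDS-PAGE with and without reductant, and native PAGE before and after 30 minutes with 10 mM DTT, including a frozen aliquot if available. A larger band that disappears on reduction indicates disulfides. Otherwise, an earlier SEC peak indicates an oligomer, while a single monomer peak suggests an altered monomer or a weak association. If you need the number of subunits, use multi-angle light scattering or native mass spectrometry, since SEC and native PAGE both depend on shape.

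For activity assays, use the batch after remeasuring its specific activity. For binding measurements or structural work, isolate the main species by SEC just beforehand, and prepare fresh protein if the band quickly returns. Since it may still be accumulating, flash-freeze the remainder in small aliquots with 10% glycerol, testing one thaw first.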